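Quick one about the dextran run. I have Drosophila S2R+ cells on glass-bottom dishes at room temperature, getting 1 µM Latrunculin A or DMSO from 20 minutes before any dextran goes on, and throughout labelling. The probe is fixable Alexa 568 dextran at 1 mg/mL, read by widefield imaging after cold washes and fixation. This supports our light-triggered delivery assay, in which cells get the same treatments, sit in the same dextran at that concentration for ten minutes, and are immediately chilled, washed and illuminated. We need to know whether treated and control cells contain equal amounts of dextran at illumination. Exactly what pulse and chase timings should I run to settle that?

The cells I need to describe have had twenty minutes of drug or DMSO, ten minutes in dextran, and then an immediate chill. If I lay the measurement dishes alongside them, the histories should match right up to the point where one set is illuminated and the other fixed.

I could be tempted by a very short pulse to isolate uptake, since over ten minutes the signal may reflect recycling as well as entry, and latrunculin could alter either. But the question is how much dextran is present, and whatever recycling happens here also happens in the delivery assay. A chase would add time for efflux that those cells never get. A longer pulse might bring the two groups towards a similar plateau and hide a difference that existed at ten minutes.

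Surface dextran could inflate both groups, but this is a fluid-phase probe, and the same cold washes precede illumination, so I see no need for extra stripping. Fixation is the one step the assays do not share. The fixable dextran is made to be retained through it, and fixing straight from the cold leaves little opportunity for trafficking. Probe concentration and pretreatment already match.

What does differ besides uptake is shape. S2R+ cells spread on glass, and latrunculin can make them retract, concentrating the same amount of dye into a smaller footprint. Mean pixel brightness could therefore mislead me, whereas total fluorescence per cell addresses the amount directly.

I would run a ten-minute pulse with no chase, at room temperature and 1 mg/mL, after the twenty-minute pretreatment and with drug or DMSO present throughout. Then chill immediately, wash cold as in the delivery assay, and fix. Compare background-subtracted total fluorescence per cell rather than mean intensity. I am confident these timings answer the question.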